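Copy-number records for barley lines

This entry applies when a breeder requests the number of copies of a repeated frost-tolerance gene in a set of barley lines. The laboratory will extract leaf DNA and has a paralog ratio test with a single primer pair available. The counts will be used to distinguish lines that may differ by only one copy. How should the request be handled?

The usual practice is to accept matching duplicates, but both can miss a copy carrying a primer-site variant and read one low.

1. Treat the ratio call as provisional. Such dropout is proven for a human beta-defensin test in Europeans, and barley cannot be assumed free of it.
2. Count by multiplex ligation-dependent probe amplification, with several target probes and known-copy controls, so that one variant cannot conceal a copy.
3. Write unconfirmed results as "4 detected, 5 not excluded", because that is all they show.
4. Rank lines on confirmed counts only.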